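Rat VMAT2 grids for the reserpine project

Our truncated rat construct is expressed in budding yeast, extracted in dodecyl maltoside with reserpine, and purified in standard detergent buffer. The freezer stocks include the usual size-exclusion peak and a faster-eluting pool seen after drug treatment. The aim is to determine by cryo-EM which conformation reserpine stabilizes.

Add reserpine after purification, even to stocks extracted with it.

1. Incubate for two hours on ice at a starting concentration of 100 µM, exceeding the protein concentration. Early exposure can leave the final site vacant, whereas purified VMAT2 can bind without the gradient that normally accelerates binding.
2. Analyze the faster pool by gel and host-proteome mass spectrometry. Captured yeast complexes can mimic oligomers and reveal nothing about occupancy.
3. Reconstruct samples with and without step 1, comparing ligand density and conformation. Results elsewhere are inconsistent, so verify the benefit here.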